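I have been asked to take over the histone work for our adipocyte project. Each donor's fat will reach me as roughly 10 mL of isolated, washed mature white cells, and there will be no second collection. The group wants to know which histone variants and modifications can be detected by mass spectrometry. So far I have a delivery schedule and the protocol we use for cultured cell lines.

My habit would be to prepare nuclei, but what would that buy me? These cells are over 95% fat, so there is probably little cytoplasmic protein to remove, and acid precipitates most nonbasic proteins anyway. Meanwhile, the nuclear step could cost me half to two thirds of my yield. I will put whole cells into acid and deal with the oil later.

At the bench, I will drain the medium and add 0.33 M (0.66 N) sulfuric acid. There is no established ratio, so I will start with one packed-cell volume. Only water dilutes the acid, which means final molarity = 0.33 × acid volume / (acid volume + residual aqueous volume). With 10 mL of acid and 1 mL of leftover water, I would have 0.30 M.

I will immediately give five Dounce strokes, spin at 250 × g for 10 minutes, and lift off the oil. I must keep both the pellet and the aqueous layer, since histones could be in either. They get resuspended together, moved to a clean tube and rotated slowly for 2 hours at 4°C. Then I will spin at 100,000 × g for 60 minutes at 4°C and precipitate the supernatant with 25% trichloroacetic acid. A slower spin would need validating.

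I should budget for around 100 µg by Bradford against albumin. Histones should account for about two thirds of the Coomassie staining, although comigrating globins, ribosomal proteins and fatty acid binding protein can flatter that figure.

The evidence is thin and confined to human subcutaneous cells, so I will immunoblot whole cells beside extract, matching cell equivalents rather than protein. I want nearly all the H3 and roughly 70% or more of the H2B. The same blot on split samples will settle my acid volume.

For thorough coverage of variants and modifications, I will add chromatography afterwards. I would isolate nuclei only if someone needed that fraction itself.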